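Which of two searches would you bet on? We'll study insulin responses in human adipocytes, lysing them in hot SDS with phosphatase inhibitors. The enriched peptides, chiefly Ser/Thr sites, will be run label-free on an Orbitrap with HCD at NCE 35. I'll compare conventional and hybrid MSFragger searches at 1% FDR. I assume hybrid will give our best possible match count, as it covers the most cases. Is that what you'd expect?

People usually fear dephosphorylation during lysis, but your hot detergent and inhibitors guard against it.

My doubt concerns the assumption that covering more cases must find more. When measurement largely eliminates one case, representing it brings little return. It probably also makes true matches compete with more false candidates, though that account remains untested.

Your collision cell largely eliminates phosphate retention, which is what the variable half of a hybrid search represents. Hybrid should win your comparison, but you'd stop there with recoverable spectra still unassigned.

I'd bet on a third search, with labile offsets only. Expect it to exceed hybrid by about 15%, and conventional by 30% or more. Hybrid would be a fair choice at NCE 25. For your runs, take phosphate out of the variable list, switch on labile mode, and restrict offsets of 0, 79.96633, 159.93266 and 239.89899 to S, T and Y. That includes peptides with two or three phosphates. Use delta mass localization with a −18.01056 fragment remainder, and leave neutral loss removal enabled, since ordinary water loss mimics that remainder.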